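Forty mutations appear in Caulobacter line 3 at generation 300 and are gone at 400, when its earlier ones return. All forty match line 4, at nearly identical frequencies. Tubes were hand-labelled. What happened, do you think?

Most likely the generation 300 sample labelled line 3 was really line 4. A real invasion would be unlikely to reproduce forty frequencies and then vanish, and line 3's earlier mutations returning suggests the culture itself was fine.

I'd check in this order:

1. Look at line 4 at generation 300. If it carries line 3's mutations, the two were swapped. If it looks normal, line 4 was probably sampled or loaded twice.
2. Search the suspect reads for line 3's earlier mutations, especially fixed ones. Their absence means a straight substitution. If they persist, the sample was mixed, although the matching frequencies leave room for very little line 3.
3. Check the sample sheet, indexes and file names, since a mistake there can be fixed without bench work.
4. Sanger sequence one or two high frequency markers unique to each line, from both the DNA prep and the frozen generation 300 stock. If the stock is line 3, re-extract and resequence it. If it is line 4, relabel it and test its neighbours in the box.

Reassign the data if you confirm a reciprocal swap, and record the change. If no true sample survives, treat that time point as missing. Printed cryolabels and a routine check of each sample against its previous time point should prevent or catch a repeat.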